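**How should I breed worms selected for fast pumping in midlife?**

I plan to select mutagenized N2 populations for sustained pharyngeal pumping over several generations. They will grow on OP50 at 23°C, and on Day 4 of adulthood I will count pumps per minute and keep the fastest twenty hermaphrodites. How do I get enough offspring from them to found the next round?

**Best answer:** Your pumping scores will come from mothers already running out of sperm, so they need young males. An earlier FUdR pulse raises their yield beyond mating alone, even though the drug normally serves to stop hatching.

Give 25 µM FUdR from 48 to 72 hours after egg preparation, then wash onto seeded, drug-free plates. Score six days after egg preparation and add Day 1 wild-type males. First count viable offspring from individually mated pulsed and untreated worms, handled identically. Adopt the pulse if mating alone leaves you short and pulsing clearly does better.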